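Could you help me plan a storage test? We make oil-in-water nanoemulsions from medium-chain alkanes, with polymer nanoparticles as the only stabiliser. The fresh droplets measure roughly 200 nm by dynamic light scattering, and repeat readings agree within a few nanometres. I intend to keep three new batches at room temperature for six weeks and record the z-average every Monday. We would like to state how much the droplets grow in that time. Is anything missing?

The usual test compares the first and last z-averages, but these can match even when the emulsion has broadened or developed a second droplet population. Light scattering measures every size at once. Build your test around analytical centrifugation, which separates them.

1. Run each batch on the day you make it and then weekly. Try 1% v/v droplets, 2 mm cells and speeds increasing in steps from 500 to 4000 rpm.
2. Calculate diameters as d = √[18ηv/(Δρa)], where η is the water phase's viscosity, v the creaming velocity, Δρ the density difference and a the centrifugal acceleration.
3. Plot all volume-weighted cumulative distributions together. Your verdict rests on this step. Give the mean, standard deviation and any coarse population, and ask whether changes exceed the variation among replicates. Width may respond before the mean.
4. Keep your Monday readings, but log polydispersity too, and check for large droplets under a microscope.
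5. Store a squalane version alongside. If this far less soluble oil changes little while yours coarsens, Ostwald ripening is the likely cause.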